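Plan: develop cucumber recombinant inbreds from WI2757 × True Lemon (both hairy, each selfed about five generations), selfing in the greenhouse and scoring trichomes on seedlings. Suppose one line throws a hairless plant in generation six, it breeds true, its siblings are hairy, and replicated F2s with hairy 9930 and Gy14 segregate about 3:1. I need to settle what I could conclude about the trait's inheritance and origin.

Inheritance: A true-breeding hairless plant that gives about three hairy to one hairless in replicated F2s with two different hairy lines fits a single recessive nuclear locus. Its hairy siblings fit a heterozygous generation-five parent, in which case about two thirds of them should segregate on selfing.

Origin: The question is whether the allele is new or was hidden in a parent. Five generations of selfing leave roughly 3% of the original heterozygosity, so a hidden recessive is possible in principle. However, an F1 plant carrying it would have produced about one quarter hairless F2 seedlings, and close to half its descendant lines would eventually become hairless. With seedlings scored along the way, that could hardly be missed. The same reasoning counts against a combination of recessive alleles, one from each parent, which at two unlinked loci should appear in roughly a quarter of the finished lines.

A single appearance, late and in one line, is instead what a mutation arising during inbreeding would produce. It would be carried unseen in a heterozygote and exposed by selfing, although these observations don't fix the exact generation in which it arose.

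Conclusion: Hairlessness is controlled by one recessive nuclear gene, and the allele most likely arose by spontaneous mutation in that line during its development.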